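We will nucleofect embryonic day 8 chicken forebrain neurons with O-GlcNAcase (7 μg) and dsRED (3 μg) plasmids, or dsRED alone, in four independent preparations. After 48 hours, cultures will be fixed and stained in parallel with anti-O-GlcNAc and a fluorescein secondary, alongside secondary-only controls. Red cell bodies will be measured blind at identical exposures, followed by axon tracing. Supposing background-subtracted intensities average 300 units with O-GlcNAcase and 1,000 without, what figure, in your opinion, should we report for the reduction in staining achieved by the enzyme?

The arithmetic gives (1,000 − 300)/1,000, or 70%. For that to be wrong despite clean secondary-only controls, something would have to alter the baseline or the selection of cells without producing nonspecific secondary staining.

One possibility is that nucleofection and dsRED expression change O-GlcNAc, which does respond to stress. Both groups, however, undergo the same pulse, receive the same amount of dsRED plasmid and recover for 48 hours, so any shared shift is part of the appropriate baseline. The unmatched element is total DNA, at 10 μg against 3 μg. To explain the result, that extra DNA would have to remove most of the staining by itself, whereas stress more often raises O-GlcNAc. An empty-vector filler would tidy the design, but DNA load is an unlikely rival to an enzyme that directly removes the epitope.

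Another possibility is that some red neurons lack the O-GlcNAcase plasmid. Co-delivery is usually high when plasmids are mixed, particularly with the enzyme construct in excess by mass. If roughly one red cell in ten escaped, the reduction in the remainder would be about 78%. That would make the measured value slightly conservative while leaving it correct for the red population being traced.

Finally, dsRED can contribute some green fluorescence through its immature chromophore. Secondary-only controls on transfected cells would reveal this, and a residual 50 units in both groups would only move the estimate to about 74%.

The figure to report is therefore a reduction of about 70% in background-subtracted anti-O-GlcNAc staining of dsRED-positive cell bodies, relative to dsRED-only controls at 48 hours. Equivalently, staining falls to 30% of control. The uncertainty should come from the four preparation-level ratios, and the figure should be described as somatic immunofluorescence, since the antibody does not detect every modified site equally.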